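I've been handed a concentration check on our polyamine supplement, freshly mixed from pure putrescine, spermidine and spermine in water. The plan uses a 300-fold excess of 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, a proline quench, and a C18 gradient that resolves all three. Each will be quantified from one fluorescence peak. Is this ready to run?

There's a reaction ahead of the measurement, and such steps can generate unplanned products when a molecule has an additional way to react. Activating certain sulfonyl-containing peptide fragments, for instance, breaks them apart, possibly through one acidic nitrogen. With this label the troublesome case is histamine, probably because of its imidazole ring. It can give three excimer peaks of the same doubly labelled mass, one just after cadaverine, which must be located with a histamine-only standard and summed.

But this solution contains only three linear polyamines, each known to give a single peak under these conditions. There's no histamine to split or to overlap them. I'll run the plan as written, one peak per amine.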